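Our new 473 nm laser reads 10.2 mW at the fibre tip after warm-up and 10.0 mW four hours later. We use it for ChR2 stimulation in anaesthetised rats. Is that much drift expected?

Yes, that's normal. A drop from 10.2 to 10.0 mW is about 2% over four hours, and 473 nm lasers are typically specified as stable to within a few percent over that time. Room temperature, slight changes in fibre coupling or simply repositioning the tip on the meter can each produce a difference that size.

It won't matter for your ChR2 stimulation either. At around 10 mW, well-expressing cells near the fibre are usually comfortably above threshold, and a 2% change barely alters the volume you recruit. Changes in anaesthetic depth will affect the responses far more.

Carry on with the same warm-up, and log the tip power before and after each experiment. I'd only investigate if it moved by more than about 10% within a session or fell steadily across days, starting by cleaning the fibre tip and connectors.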